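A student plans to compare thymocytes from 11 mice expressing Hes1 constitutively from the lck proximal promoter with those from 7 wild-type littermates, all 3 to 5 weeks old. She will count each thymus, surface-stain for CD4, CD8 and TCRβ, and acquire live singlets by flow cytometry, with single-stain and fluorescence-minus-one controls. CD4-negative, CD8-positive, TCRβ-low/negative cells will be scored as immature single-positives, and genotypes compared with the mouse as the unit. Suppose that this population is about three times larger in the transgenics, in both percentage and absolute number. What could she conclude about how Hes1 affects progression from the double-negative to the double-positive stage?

The TCRβ antibody reports only surface receptor, so the gate could admit CD8-bearing γδ cells or dendritic cells alongside true immature single-positives. If the gate normally holds roughly 1% of thymocytes, contaminants would need to supply another 2% to triple it. These cells normally amount to a few tenths of a percent at most, so they would need a very large expansion. That is unlikely, and intracellular TCRβ with a TCRδ stain would check it.

Double-positives that lose CD4 signal could also enter the gate. Handling offers little cause: ordinary mechanical dissociation preserves CD4, cold antibody staining causes little internalisation, and viability and singlet gates remove dead cells and aggregates. The controls address spillover, and both genotypes receive the same treatment. Repression of CD4 by Hes1 is more relevant because it would be genotype-specific, and only a few percent of double-positives would need to shift. However, a transgene expressed throughout that compartment should produce dimmer CD4 or a downward smear, which her existing plots would reveal.

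With double-positive CD4 intensity preserved, she could conclude that constitutive Hes1 enlarges the immature single-positive compartment between the double-negative and double-positive stages. The rise in absolute number shows that this is not merely a consequence of losing other cells. It is consistent with slower passage to the double-positive stage, although greater entry, proliferation or survival could also enlarge the pool. Reduced double-positive numbers would favour a partial block, and a BrdU pulse-chase would test transit directly.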